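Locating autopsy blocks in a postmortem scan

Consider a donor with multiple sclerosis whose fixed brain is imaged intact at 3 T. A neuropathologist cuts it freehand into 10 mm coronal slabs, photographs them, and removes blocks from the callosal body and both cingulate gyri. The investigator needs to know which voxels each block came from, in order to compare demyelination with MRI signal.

One knife stroke need not correspond to one smooth MRI surface. The fissure gapes or narrows, and the hemispheres apparently slip front to back, so a bilateral fit can misplace medial tissue. The photograph is therefore registered separately under left and right 3D masks.

Working in grayscale at MRI resolution, minimize the distance between modality independent neighborhood descriptors. For each mask, proceed through rigid search, 3D affine fitting, and in-plane warping with about 32 Gaussian radial basis control points. Always conclude by optimizing in-plane and depth displacements together, because in-plane warping alone merely distorts anatomy from the wrong level. Bounds should accommodate 6 to 7 mm of depth displacement; 3 mm is too tight.

Merge the results as T = wT_left + (1 − w)T_right, tapering w from one to zero across the midline so that the callosum aligns without folds. Blending has only visual support and this taper is untested, so verify both against independent landmarks. Sections come from beneath the photographed face, so later refine them linearly against MRI within about 2 mm of depth.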